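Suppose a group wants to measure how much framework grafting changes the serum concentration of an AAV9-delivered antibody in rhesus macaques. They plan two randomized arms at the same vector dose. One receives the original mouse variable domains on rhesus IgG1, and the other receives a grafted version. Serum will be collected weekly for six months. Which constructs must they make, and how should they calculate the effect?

Serum concentration reflects production by muscle and removal from blood, and anti-drug antibodies can accelerate removal. Mouse domains do not always provoke a damaging response, so grafting by default can waste effort when the aim is simply lasting expression. Here, however, the effect of grafting is the quantity sought, and estimating it requires both versions.

For each animal, calculate A, the area under its concentration curve. With dose and backbone matched, the fold effect is exp(mean ln A in grafted animals − mean ln A in ungrafted animals). Make both constructs and run both arms as planned.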